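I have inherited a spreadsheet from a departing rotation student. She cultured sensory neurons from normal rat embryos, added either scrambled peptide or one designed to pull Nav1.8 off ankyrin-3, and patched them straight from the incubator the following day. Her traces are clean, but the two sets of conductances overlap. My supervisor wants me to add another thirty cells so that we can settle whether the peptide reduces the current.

Before booking the rig, I checked what state her cells were in. Nothing had sensitized them, and losing ankyrin binding appears to matter only after sensitization or injury. Her overlap is what I would expect from either a working peptide or a dead one. Thirty more resting cells are unlikely to separate those possibilities.

I will keep her 24-hour pretreatment, then add 250 µM 8-Br-cAMP for 30 minutes at 37°C directly before patching. Coverslips will be timed individually so that none sits around losing its response. Most of my effort goes into stimulated scramble versus stimulated peptide, interleaved on the same days, in small neurons with 500 nM tetrodotoxin. I will keep a few resting dishes of each for reference.

This state dependence rests on little evidence, so I first need to see stimulation increase conductance in our own scramble controls. Then I will divide peak current density by driving force and estimate the peptide effect with culture in the model. Her data stay separate, labeled as resting measurements.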